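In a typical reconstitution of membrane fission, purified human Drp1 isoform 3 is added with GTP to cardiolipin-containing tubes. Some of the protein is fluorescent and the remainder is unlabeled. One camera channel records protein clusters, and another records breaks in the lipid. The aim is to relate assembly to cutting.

Establish that the fluorescent protein binds membranes and shows lipid-stimulated GTPase activity by itself before mixing it. This follows from how the two signals arise.

Breaks can come from any active Drp1, whereas protein fluorescence comes only from labeled molecules. An inactive probe can therefore coexist with normal cutting while underreporting working scaffolds. Only removing the unlabeled protein isolates the probe's behavior.

A useful probe must reach the membrane, so require binding after ten minutes on tubes and a wash. Assembly on cardiolipin accelerates hydrolysis, so also calculate:

S = GTPase rate with cardiolipin liposomes ÷ rate without.

Reject probes with S near one. Because a ratio hides proportional losses, compare both rates with wild type.

Routine Alexa 488 maleimide labeling essentially removes stimulation. BODIPY-FL iodoacetamide can preserve it but may promote aggregation. GFP impairs either terminus, though a C-terminal mEGFP fusion with an equal amount of unlabeled Drp1 can work for imaging. These outcomes are not uniform across laboratories, so measure S and binding for your own probe.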